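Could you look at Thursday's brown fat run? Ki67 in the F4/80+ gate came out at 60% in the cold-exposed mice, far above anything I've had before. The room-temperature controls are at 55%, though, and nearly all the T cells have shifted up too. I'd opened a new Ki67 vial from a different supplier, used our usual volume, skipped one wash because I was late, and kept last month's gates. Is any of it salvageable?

Possibly, but don't use the 60% as it stands. Going by your description, the likeliest cause is background from too much of the new antibody, since the same volume can mean a different dose or clone. The skipped wash would add to that, and old gates would count the shifted negatives as positive. Nearly all T cells moving, with equally high controls, strongly suggests an artefact.

Overlay Thursday's Ki67 histograms on last month's, after checking voltages and compensation. If a distinct bright population remains above the shifted negatives, regate all samples by one rule, blind to group, and treat the result as provisional. T cells are only a rough guide to that boundary, because macrophages are more autofluorescent. If there is just one broad peak, Ki67 can't be rescued, and 60% versus 55% says nothing about cold exposure. F4/80+ frequencies and counts should still be usable if the surface stains look normal.

If you have leftover fixed cells, wash them twice in permeabilisation buffer and rerun them. Improvement implicates the missed wash, although it won't exclude excess antibody.

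Before the next experiment, compare the vials' clones and concentrations, then titrate the new one over five twofold dilutions on brown fat cells, with all washes and a fluorescence-minus-one control. Any tissue saved for histology could provide an independent Ki67 and F4/80 count from these mice.

Report anything you salvage as "F4/80+ myeloid cells", because in cold-exposed brown fat that gate includes monocyte-derived dendritic cells, which may supply much of any real Ki67 rise. To check next time, measure Ki67 separately in CD64+ MerTK+ macrophages and in the CD11c+ MHCII+ dendritic cells among the remainder.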